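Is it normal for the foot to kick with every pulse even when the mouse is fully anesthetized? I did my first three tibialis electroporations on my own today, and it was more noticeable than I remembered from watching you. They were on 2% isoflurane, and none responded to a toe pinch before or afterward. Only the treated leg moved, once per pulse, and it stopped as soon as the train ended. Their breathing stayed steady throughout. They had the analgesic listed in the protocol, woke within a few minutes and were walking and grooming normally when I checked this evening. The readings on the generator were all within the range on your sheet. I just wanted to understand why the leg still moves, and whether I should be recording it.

Yes, one kick per pulse is completely normal. Isoflurane suppresses awareness and reflexes in the brain and spinal cord, but peripheral nerves and muscle remain excitable. Each pulse stimulates them directly, so the leg contracts even under deep anesthesia. With no toe-pinch response, steady breathing and normal recovery, your three sound fine.

The size of the kick varies with electrode position and how firmly the foot is held, which may be why it looked stronger today. There's no need to turn up the isoflurane for it.

It is worth a brief record, such as "twitch with each pulse, treated leg only," beside the generator readings. The twitch shows that current reached the leg, although it doesn't guarantee expression. In future sessions, these would call for action:

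- If the twitch is absent or much weaker, check electrode contact, leads and settings.
- If there is movement between pulses, a toe-pinch response or faster breathing, pause and deepen the anesthesia.
- If you see a burn, marked swelling or limping that lasts into the next day, follow the protocol's welfare steps and contact the vet.

Next time, lightly tape the foot down so the kick can't shift the electrodes. For these three, just do the usual check tomorrow.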